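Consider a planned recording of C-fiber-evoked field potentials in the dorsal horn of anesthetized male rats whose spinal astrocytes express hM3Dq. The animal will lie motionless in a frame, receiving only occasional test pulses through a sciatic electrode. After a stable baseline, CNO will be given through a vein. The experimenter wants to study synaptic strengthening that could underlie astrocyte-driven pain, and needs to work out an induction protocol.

The field potential reports the strength of C-fiber synapses, so start from what changes that strength. Two inputs matter, namely astrocyte activation and concurrent activity in low-threshold Aβ fibers.

With activation alone, the synapses of an anesthetized rat weaken for hours. The plan as written would therefore produce the opposite of the change sought. With the Aβ train alone, strength stays where it was. With both together, the synapses strengthen. Touch-fiber input thus sets the sign of the astrocytes' effect.

An awake rat generates such input by moving and touching things, which presumably explains why awake dosing causes mechanical hypersensitivity while dosing untouched under deep isoflurane does not. For a rat in a frame, the experimenter must supply the input, and must do so during activation.

The protocol follows from this. Calibrate the sciatic stimulus to recruit Aβ fibers without C fibers, starting from 100 mV. Record the baseline, then pair 3 mg/kg intravenous CNO with five minutes of 0.1 ms pulses at 50 Hz. Use that pairing for induction, with CNO-only and stimulation-only groups for comparison.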